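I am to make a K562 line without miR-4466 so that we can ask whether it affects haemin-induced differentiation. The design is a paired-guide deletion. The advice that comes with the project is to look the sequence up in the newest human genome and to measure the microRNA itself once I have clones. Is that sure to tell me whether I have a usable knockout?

Yes, provided my assay clearly detects the parental RNA, measuring it will tell me whether the signal has gone. It can't guarantee that the deletion will remove it.

Without that measurement, I'd be calling cells null from DNA alone. Both miR-4466 and miR-1275 have chromosome 6 annotations, yet both match transcribed stretches of the ribosomal repeats, which number in the hundreds and are largely absent from hg38. I mustn't leap to calling those the source, either. MCF-7 cells lose their miR-1275 RT-qPCR signal when the annotated gene is deleted, and where mature miR-4466 comes from is unresolved. Since labs don't all find the same thing, K562 gets its own check.

First, I'll search the complete hs1 assembly with the mature sequence and list the full-length matches.

Second, I'll realign raw K562 reads to ribosomal DNA and the annotated locus, turning off rRNA filtering and keeping multimappers. Only reads that run beyond the common sequence can separate the two. In nascent RNA data, I'll look for transcript ends that coincide with the microRNA. This gives me candidates, though it hasn't been benchmarked against other ways of finding them.

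Third, I'll make at least two clones and confirm by sequencing that no annotated copy survives.

Fourth comes the deciding experiment: RT-qPCR for mature miR-4466 in those clones and the parent. A spike-in will keep me from mistaking a bad extraction for a knockout, and a target-free blank will define background. If the parent isn't well clear of that blank, I can't interpret the clones.

Fifth, if signal stays, I'll sequence small RNAs, retaining reads as short as 16 nucleotides, to see whether I'm amplifying mature RNA or longer pieces. If much mature RNA remains, I'll withhold the word "null" and test the other candidates before blaming any. If both clones reach the blank, I'll take the annotated gene as the main source in K562 and begin the haemin experiments.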